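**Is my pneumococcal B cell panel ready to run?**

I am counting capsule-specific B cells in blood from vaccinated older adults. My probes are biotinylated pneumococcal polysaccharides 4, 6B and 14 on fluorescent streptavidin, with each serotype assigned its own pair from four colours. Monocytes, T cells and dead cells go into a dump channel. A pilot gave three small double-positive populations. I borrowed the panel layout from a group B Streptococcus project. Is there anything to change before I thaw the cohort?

**Best answer**

Count a B cell only when it carries both colours assigned to its serotype and neither of the other two. With that gate, you can go ahead as planned.

The project you borrowed from has an extra concern. Group B Streptococcus capsules carry terminal α2,3-linked sialic acid, and some B cells bind them, apparently through Siglec receptors. Those cells pass dump, decoy and dual-colour gates, so such samples need a pre-block with 10 µg/mL anti-Siglec-9. Pneumococcal serotypes 4, 6B and 14 contain no sialic acid, so that antibody has no job to do in your tubes.

Apply viability dye and Fc block, and then surface markers, for 20 minutes each on ice, washing after each step. Keep a no-multimer control, stain the rest with probes at about 5 µg/mL for 30 minutes on ice, and wash. Four colours give six pairs, so use your unassigned pairs to estimate background. To confirm specificity, pre-incubate an aliquot with unmodified polysaccharide, starting at 100 µg/mL for 30 minutes. Only the matching population should fall.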